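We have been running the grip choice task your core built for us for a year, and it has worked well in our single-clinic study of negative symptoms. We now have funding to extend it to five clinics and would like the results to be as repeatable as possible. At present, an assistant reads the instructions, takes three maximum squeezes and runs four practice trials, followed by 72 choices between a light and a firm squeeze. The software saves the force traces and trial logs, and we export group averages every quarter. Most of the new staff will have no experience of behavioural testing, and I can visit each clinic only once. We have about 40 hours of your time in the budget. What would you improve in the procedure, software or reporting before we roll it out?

I'd keep the 72 choices and concentrate on the maximum squeezes, because uneven coaching changes how hard every later trial is.

Spend about 15 hours on recorded instructions and encouragement, a comprehension check, and an automatic retry when the best two squeezes differ by more than 10%. Fix posture, hand and handle setting, and lock the software version.

Put ten hours into a checklist and training video. At your visit, have each assistant run two mock sessions, and train a local lead to certify replacements.

Use another ten for automatic weekly reports by clinic and assistant, showing maximum force, failed squeezes and unvarying choices. Quarterly averages reveal problems too late. People who always choose firm can mask reduced effort in the rest. They are commoner among patients in some samples but not all, so count them by group and prespecify analyses with and without them.

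Keep five for fixes after piloting at one new clinic, and have every site check its device monthly with known weights.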